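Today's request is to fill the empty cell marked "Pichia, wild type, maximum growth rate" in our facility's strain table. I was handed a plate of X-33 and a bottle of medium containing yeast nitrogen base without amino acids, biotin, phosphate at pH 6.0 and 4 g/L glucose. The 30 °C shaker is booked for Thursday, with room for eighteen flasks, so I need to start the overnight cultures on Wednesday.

An X-33 growth curve in unsupplemented medium can reflect how quickly the cells make histidine. Their His4 has glycine where cysteine belongs at residue 557, which permits only slow growth without that amino acid. This bottle alone would probably give me an underestimate.

My glucose should yield about 2 g/L of dry cells. At roughly 10–15 mg of histidine per gram, they need 20–30 mg/L. I will therefore add 40 mg/L of filter-sterilized L-histidine on Wednesday and to Thursday's fresh medium too.

The table also says wild type, and X-33 carries over 70 additional mutations from GS115. That cell should hold the value for Y-11430 (CBS7435), so I must borrow that strain today.

Eighteen flasks cover both strains in triplicate at 0, 40 and 80 mg/L. I will sample every hour and get µ from the straight portion of ln(OD) versus time. If 80 beats 40, I will go higher. The size of the bias is uncertain, so I will calculate 1 − µ(without)/µ(with). X-33 gets its own row, with the dose stated.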